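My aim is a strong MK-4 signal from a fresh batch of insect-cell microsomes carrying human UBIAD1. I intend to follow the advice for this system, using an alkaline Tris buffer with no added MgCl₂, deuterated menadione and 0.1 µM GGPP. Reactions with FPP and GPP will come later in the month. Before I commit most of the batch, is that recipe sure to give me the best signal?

The signal comes from prenyl transfer to menadione, and its response to magnesium depends on the donor. In these microsomes, supplementation lowers GGPP's product but raises FPP's and GPP's up to 30 mM. Omitting it is therefore the right start, though no guarantee, since results vary between labs. Purified enzyme from yeast, given 10 µM GGPP, is stimulated by magnesium and favours pH 7.0. I'll spend a few aliquots testing each donor from zero to 30 mM, at pH 7.0 and 8.5, then commit the batch to whichever conditions win.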